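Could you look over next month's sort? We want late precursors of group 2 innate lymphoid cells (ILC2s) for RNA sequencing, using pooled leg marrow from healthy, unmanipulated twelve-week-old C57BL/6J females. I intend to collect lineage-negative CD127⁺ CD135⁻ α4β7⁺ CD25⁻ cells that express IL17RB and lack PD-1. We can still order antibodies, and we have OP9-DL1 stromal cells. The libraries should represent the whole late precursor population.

The change that matters most is removing the α4β7 requirement. In resting marrow from adult C57BL/6J mice, late ILC2 precursors have little α4β7 on their surface. Your sort would recover only the brighter ones, and your libraries would describe that subset. Also exchange CD25 for ST2, since CD25 lets through around one in twenty of this marrow's ST2⁺ ILC2s.

1. Gate live singlets and reject anything bearing CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
2. Take CD127⁺ CD135⁻ cells, saving the α4β7 signal for reference.
3. Narrow these to ST2⁻ IL18Rα⁺ cells.
4. Collect the PD-1⁻ IL17RB⁺ quadrant. Double-positive cells are early precursors, and PD-1⁺ IL17RB⁻ cells are uncommitted innate lymphoid progenitors (ILCPs).

There is no settled figure for what an α4β7 gate loses, so run a pilot on a few mice if you hope to retain it. Set backgrounds with fluorescence-minus-one controls, each missing a single antibody. ILCPs must be α4β7-bright, and if they aren't, fix the stain first. Then compare late precursor counts with and without the exact gate you would sort on. It is acceptable only if few cells fall outside.

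Before sequencing, grow some sorted cells for five days on OP9-DL1. Conditions that work for ILCPs are mitomycin C-treated stroma with 20 ng/ml IL-7 and 50 ng/ml stem cell factor. Expect mainly CD25⁺ ICOS-high ILC2s, and revisit both sort and culture if you get anything else. A separately stained aliquot should lack T-bet and RORγt, which mark other innate lymphoid lineages. This demonstrates ILC2 potential, but it neither proves exclusive commitment nor rules out differentiated ST2⁻ ILC2s in the starting tube.

Order the ST2 and IL18Rα antibodies, and book the sort with the α4β7 gate off.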